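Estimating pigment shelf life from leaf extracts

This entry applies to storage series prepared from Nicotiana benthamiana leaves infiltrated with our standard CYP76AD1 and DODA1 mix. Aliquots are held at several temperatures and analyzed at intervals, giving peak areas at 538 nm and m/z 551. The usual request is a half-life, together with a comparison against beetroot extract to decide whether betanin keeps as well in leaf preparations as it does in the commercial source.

These peaks arise when the two introduced enzymes supply betanidin and the leaf supplies the glucosylation. The expected product is mainly gomphrenin I, probably because a host enzyme favors position 6, whereas beetroot betanin is glucosylated at position 5. Both give the recorded signals, so a direct comparison could mistake a difference between compounds for an effect of the extract.

1. Run gomphrenin I and betanin standards beside fresh extract on C18, ensuring that they separate. Retention time provides the distinction that mass and absorbance cannot.
2. Spike each standard into its own aliquot and look for growth without splitting. This check matters because the host's preference is only thinly documented.
3. Locate isobetanin with beetroot extract and integrate it separately, because it also gives m/z 551.
4. If the leaf pigment is gomphrenin I, prepare new leaves with an added 5-O-glucosyltransferase, so that both sources contain betanin.
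5. Plot the natural logarithm of the identified peak's area against time. If it is linear, divide 0.693 by the slope's magnitude, and report that half-life under the verified name.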